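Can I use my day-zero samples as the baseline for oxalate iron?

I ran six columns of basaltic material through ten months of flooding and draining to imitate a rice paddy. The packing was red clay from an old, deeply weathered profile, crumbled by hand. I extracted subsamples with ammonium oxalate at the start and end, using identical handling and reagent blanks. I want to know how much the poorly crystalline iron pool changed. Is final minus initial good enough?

Best answer: Yes, that subtraction suits your material.

It goes wrong when columns are packed with freshly crushed rock. Newly broken grains can give up a lot to oxalate, probably from damaged surfaces and attached dust, and leaching wears that contribution away. The falling background can hide new precipitates or even make the difference negative.

You used deeply weathered clay and crumbled it by hand. Its extractable iron already comes mainly from secondary phases, and you created no stock of freshly fractured primary minerals. The day-zero value is a real soil pool whose change you can follow.

For each date, subtract the blank molarity from the extract molarity, multiply by the extract volume in liters, and scale by column dry mass over subsample dry mass. Take final minus initial for each column, then report the mean of the six differences with a confidence interval. Describe it as the change in oxalate-extractable iron, the usual index of poorly crystalline iron. If it falls, you can read that as a decline in this pool.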